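Can a screen throw away exactly what it was built to find? Yeast geneticists detect restored wall chitin with calcofluor, a dye that inhibits chitin-rich cells. On rich medium, a moderate dose catches strong restoration and misses partial restoration. Buffered synthetic medium exposes the weaker cases, possibly because cells make more chitin there. Extra dye is riskier, since it can inhibit unrelated mutants.

The general point is that a cutoff suited to large responses turns "less" into "none".

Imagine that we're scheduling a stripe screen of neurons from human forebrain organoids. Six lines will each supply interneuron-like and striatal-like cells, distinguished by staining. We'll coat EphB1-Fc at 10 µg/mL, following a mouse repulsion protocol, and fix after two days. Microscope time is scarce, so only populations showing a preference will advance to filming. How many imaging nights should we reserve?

That number depends on a gate set for somebody else's response. Our coating is the moderate dye dose, repulsion is the conspicuous phenotype, and stopping may be the one that slips through. We could book too few nights and never film the striatal-like cells at all.

For human cells, that remains a suspicion. In mouse cultures, though, a concentration that repels interneurons leaves striatal neurons scattered, and fivefold more makes them accumulate.

So test higher before dropping any population. Unlike the yeast workers, we do have reason to raise the dose, provided we control for nonspecific effects. Pilot 50 µg/mL with 80 µg/mL clustering antibody beside 10 with 30, matching Fc-only stripes to each. A hidden response should appear at 50 while those controls stay even. Reserve nights for every population that responds at either dose.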